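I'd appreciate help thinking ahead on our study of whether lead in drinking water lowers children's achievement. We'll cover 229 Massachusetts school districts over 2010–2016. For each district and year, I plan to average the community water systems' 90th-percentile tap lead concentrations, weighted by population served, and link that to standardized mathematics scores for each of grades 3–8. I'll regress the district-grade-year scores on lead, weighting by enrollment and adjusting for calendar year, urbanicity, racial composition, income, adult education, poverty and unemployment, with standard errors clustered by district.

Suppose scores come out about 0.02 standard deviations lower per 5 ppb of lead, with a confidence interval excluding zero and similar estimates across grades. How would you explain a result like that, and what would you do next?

Lead is a neurotoxicant, so a negative effect is plausible. However, your regression draws much of its information from comparing different districts, and I would first ask what else distinguishes those with higher tap lead.

Lead enters water mainly from service lines, solder and fixtures, so it tends to track old housing and deferred investment. Those can also go with lead paint, ageing schools, weaker municipal finances and the sorting of families between towns. Income, education and poverty measures capture only part of this, and most of these omitted factors would push the coefficient negative.

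Could what remains be large enough to matter? District mean scores typically differ by a few tenths of a student-level standard deviation, so a residual difference of 0.02 needs only slight confounding. Clustering adjusts the confidence interval without removing that bias. Agreement across grades offers little reassurance either, because every grade shares the same district characteristics and lead value.

The useful test is to compare districts with themselves. Add district fixed effects while retaining year effects and time-varying covariates, or follow cohorts within districts. Then check whether future lead predicts current scores after accounting for current and past lead, which would suggest confounding. Examine lagged exposure too, since harm may originate in early childhood. Because 90th-percentile values are noisy and some systems sample only every three years, within-district estimates may be attenuated and imprecise. A precise estimate near zero would undercut a short-term effect, a persistent negative one would strengthen the case, and a wide interval would settle little.

I would report your result as a small adjusted association that stable district differences could explain entirely, and run the within-district analysis before attributing any of it to water lead.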